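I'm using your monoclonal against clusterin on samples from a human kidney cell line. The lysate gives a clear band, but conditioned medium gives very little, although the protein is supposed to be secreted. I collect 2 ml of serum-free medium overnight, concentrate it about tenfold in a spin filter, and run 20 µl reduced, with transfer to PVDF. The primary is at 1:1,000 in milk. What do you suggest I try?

My best bet is that the antibody sees the cellular precursor better than the reduced, secreted protein. Lysate mainly contains uncleaved clusterin at about 60 kDa, whereas the secreted form is more heavily glycosylated and cleaved into two disulfide-linked chains. On reduction, these run as a diffuse band at 35 to 40 kDa, and a monoclonal will usually see only one.

Start with one gel containing lysate, neat medium, concentrate and filter flow-through, with the concentrate run both reduced and non-reduced. Include about 0.1 µl of human serum under both conditions as a positive control, and image the whole membrane. Then work through these possibilities:

1. The secreted form is poorly detected. If the non-reduced lanes show a good band at 75 to 80 kDa, simply omit the reducing agent in future. If serum is weak both ways, try PNGase F in case glycans mask the epitope, or switch to an antibody validated on secreted clusterin.

2. Clusterin is being lost in the filter, as it is very sticky. Compare 2 µl of concentrate with 20 µl of neat medium, which should match. If the concentrate is weaker, rinse the filter membrane with SDS sample buffer to recover it, or precipitate 1 ml of medium with 10% TCA and deoxycholate carrier, followed by a cold acetone wash. Use low-binding tubes, and a 10 kDa cutoff if you keep filtering.

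3. Too little has accumulated. If serum is strong and recovery is good, collect from nearly confluent cells in 1 ml for 24 to 48 hours, checking viability. Your current lane holds a tenth of the medium, so precipitating the whole collection gives you up to ten times more.

Milk and the 1:1,000 dilution are unlikely culprits given your clear lysate band, although 1:500 overnight at 4°C may help a faint signal. If the medium stays weak with working controls, your line may secrete little, and an ELISA would be the more sensitive way to measure it.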